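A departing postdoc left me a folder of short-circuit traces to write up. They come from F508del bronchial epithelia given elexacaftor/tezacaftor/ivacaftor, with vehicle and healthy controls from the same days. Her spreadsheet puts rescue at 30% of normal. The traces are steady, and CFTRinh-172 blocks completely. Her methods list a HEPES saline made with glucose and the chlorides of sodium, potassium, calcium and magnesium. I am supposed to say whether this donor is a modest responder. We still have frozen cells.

I can't label the donor yet, because I see no phosphate in her saline. Its absence depresses corrector-rescued F508del current and spares wild-type, so 30% is probably low, however good the controls look.

I'll grow fresh inserts and split each treatment group between two buffers. One gets 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ bilaterally, replacing 4.9 mM of KCl. The other stays phosphate-free, matched for potassium, chloride and pH. Calcium goes in from its own stock, and I'll check for clarity and pH 7.4 at 37°C. Both buffers must retain apical sodium, which the phosphate effect needs, so I'll rely on amiloride to block sodium channels.

Triple-treated cells carry current before forskolin, which makes the CFTRinh-172 drop my readout. For each buffer I'll compute 100 × corrected/wild-type and show vehicle too.

Multiplying her number up is tempting, but the evidence is too limited to supply a factor for these cells and drugs. Until I remeasure, the draft will say, "Rescue was 30% in phosphate-free saline, probably below its value with phosphate."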